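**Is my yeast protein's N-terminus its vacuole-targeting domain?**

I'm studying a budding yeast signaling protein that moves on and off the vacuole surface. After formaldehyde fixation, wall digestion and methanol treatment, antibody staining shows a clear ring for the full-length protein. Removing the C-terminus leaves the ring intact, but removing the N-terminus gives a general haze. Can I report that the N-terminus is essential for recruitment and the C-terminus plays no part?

**Best answer**

Both claims are still open. Fixation or methanol could have stripped the N-terminal deletion from a membrane it normally occupies. Meanwhile, the C-terminal deletion could have lost most of its recruitment: wash away the soluble majority, and the remainder still draws a crisp ring. Getting haze from one mutant doesn't show that your protocol reveals every defect.

Make fluorescent fusions expressed from the native promoter, label vacuole membranes with FM4-64, and collect confocal images of **living** yeast at their growth temperature. Keep the cytosol detectable and the rings unsaturated. Draw membrane masks from the dye alone, using the same rule for every strain.

For each cell, subtract background and work out what percentage of the summed fusion signal falls inside the mask. Do this for about 20–30 cells per strain across independent cultures. Full-length protein sets your standard, and free fluorescent protein shows what cytosolic overlap contributes.

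Reports on these artifacts are mixed, and your protein may escape them. Put each strain through your staining protocol as well and see whether its pattern changes.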